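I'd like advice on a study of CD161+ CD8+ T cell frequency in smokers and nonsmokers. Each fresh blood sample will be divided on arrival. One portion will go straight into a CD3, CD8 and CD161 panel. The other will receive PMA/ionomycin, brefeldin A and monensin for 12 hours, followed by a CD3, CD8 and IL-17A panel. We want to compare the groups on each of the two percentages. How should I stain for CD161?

The natural first choice is an ordinary surface stain before fixation, and here it is correct. Surface CD161+ frequency falls when CD8+ T cells are stained after 12 hours of PMA/ionomycin with secretion blockers. In that design, you would need to compare staining before fixation with staining after permeabilization. Your CD161 portion is stained on arrival and never meets the stimulus.

Stain that portion with a viability dye and the three surface antibodies, wash, and acquire, fixing afterward if that is your routine. Gate on live, single CD3+ CD8+ cells and place the CD161 boundary with a fluorescence-minus-one control. Handle both groups alike.

Take the cultured portion through your normal intracellular cytokine stain. It is worth keeping, since the circulating CD161+ percentage is a poor predictor of how many CD8+ cells will make IL-17A. Separate tubes won't tell you which producers began as CD161+, but neither of your comparisons requires that. Go ahead with surface staining as planned.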